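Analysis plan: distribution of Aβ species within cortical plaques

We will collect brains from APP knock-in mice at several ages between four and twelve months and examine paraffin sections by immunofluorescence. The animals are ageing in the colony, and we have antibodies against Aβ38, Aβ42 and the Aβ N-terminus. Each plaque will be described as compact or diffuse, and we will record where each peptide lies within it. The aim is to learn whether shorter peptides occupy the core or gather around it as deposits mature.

The customary choice would be 4% paraformaldehyde (PFA) followed by formic acid retrieval. Human plaques tolerate similar treatment, but in these mice it can make plaques look diffuse and leave Aβ38 hazy or undetectable. Because Aβ42 changes little, the preparation itself could create a core with a halo. Our most important decision is therefore to fix in Bouin's fluid, which gives solid plaques.

1. Mix saturated aqueous picric acid, 37% formaldehyde and glacial acetic acid at 15:5:1. Never let picric acid dry, as it becomes explosive.
2. Perfuse with PBS and immediately immerse the brain for one day, starting with twenty tissue volumes at room temperature.
3. In a few animals, put one hemisphere in PFA as a paired control. Reserve tissue for nucleic acid work separately, since acidic fixatives compromise it.
4. Process through 70%, 80% and 90% ethanol, three changes of absolute ethanol and three of xylene, for one hour each. Embed and cut at about 6 µm.
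5. Dewax and apply 98% formic acid for four minutes. We will not substitute citrate autoclaving, which can reveal Aβ42 poorly and leave the haze in place.
6. Stain with the N-terminal antibody, and double-label Aβ38 and Aβ42.
7. Check dense cores with thioflavin S on adjacent sections without formic acid.
8. Compare plaque edges and Aβ38 signal between paired hemispheres at identical imaging settings.

Shape and peptide location will be scored in the Bouin's tissue. Features that change with fixative will not be attributed to age, genotype or species. If any group ends up with only PFA tissue, its diffuseness or missing Aβ38 will be reported as possibly artefactual.

The evidence behind this choice is qualitative and limited to the NL-F and NL-G-F lines, and weak fixation of rapidly formed plaques is an unproven explanation. Our paired hemispheres will show how much it matters here.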